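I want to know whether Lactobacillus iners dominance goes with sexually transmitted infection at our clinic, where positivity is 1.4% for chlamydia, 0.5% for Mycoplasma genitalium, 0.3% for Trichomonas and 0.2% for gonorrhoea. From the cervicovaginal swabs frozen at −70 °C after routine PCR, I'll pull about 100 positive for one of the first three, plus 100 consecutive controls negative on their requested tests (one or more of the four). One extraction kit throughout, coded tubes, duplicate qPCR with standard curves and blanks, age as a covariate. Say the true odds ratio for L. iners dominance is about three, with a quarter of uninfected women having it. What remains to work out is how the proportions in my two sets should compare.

Let's convert to odds first. A quarter of uninfected women having L. iners dominance gives odds of 1 to 3. Tripling that gives 1 to 1, or half of the infected women.

Now, our controls were only negative for the tests requested, so some could carry an undetected infection. How many? The four positivity rates total 2.4%, and every control has been cleared of at least one infection, so we expect roughly two per hundred at most, assuming untested women have broadly similar rates. If 2% of controls are really cases, their proportion becomes 0.98 × 25% + 0.02 × 50%, or 25.5%, and the odds ratio slips to about 2.9. We would need around a fifth of controls to be infected to pull it down to about 2.3, which is implausible at this clinic.

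So we expect about 50 of 100 cases and 25 of 100 controls to be L. iners dominant, twice the proportion and an odds ratio near three. A rough 95% interval would be 1.6 to 5.5, so the planned comparison should detect the association comfortably.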